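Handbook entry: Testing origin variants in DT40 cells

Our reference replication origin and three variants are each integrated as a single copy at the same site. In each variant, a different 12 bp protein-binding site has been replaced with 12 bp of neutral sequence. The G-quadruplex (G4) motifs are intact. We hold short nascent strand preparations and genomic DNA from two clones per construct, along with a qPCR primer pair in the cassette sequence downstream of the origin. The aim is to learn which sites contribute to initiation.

One shared primer pair is customary, but it can mislead when insertions or deletions change its distance from the G4s, because it then samples different points on the nascent strand peak. These replacements preserve length, so proceed normally.

1. Use the existing pair for all four constructs, because it lies equally far from the last G4 in each.
2. Calibrate on each line's genomic DNA to control for amplification efficiency.
3. Normalize to a strong endogenous origin, allowing for copy number, because preparations vary.
4. Measure about 5 kb away to establish background, then compare the variants.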